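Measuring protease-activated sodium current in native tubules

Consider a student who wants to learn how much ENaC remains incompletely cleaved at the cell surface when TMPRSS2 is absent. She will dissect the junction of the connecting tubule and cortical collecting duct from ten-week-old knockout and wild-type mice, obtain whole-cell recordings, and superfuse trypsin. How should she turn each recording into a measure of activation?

She should read early and correct for drift. Clear responses to 20 µg/ml trypsin usually crest within 3–5 minutes and then wane, so awaiting a plateau underestimates them. This segment's current also grows spontaneously, exaggerating simple ratios.

After checking peak timing and drift in both genotypes, she should apply and remove amiloride repeatedly to track the sensitive current, ΔI. Each cell yields R = ΔI(+3 minutes)/ΔI(−1 minute), timed from trypsin addition. She should report each treated cell's R minus the mean R of time-matched mock cells from the same segment and genotype.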